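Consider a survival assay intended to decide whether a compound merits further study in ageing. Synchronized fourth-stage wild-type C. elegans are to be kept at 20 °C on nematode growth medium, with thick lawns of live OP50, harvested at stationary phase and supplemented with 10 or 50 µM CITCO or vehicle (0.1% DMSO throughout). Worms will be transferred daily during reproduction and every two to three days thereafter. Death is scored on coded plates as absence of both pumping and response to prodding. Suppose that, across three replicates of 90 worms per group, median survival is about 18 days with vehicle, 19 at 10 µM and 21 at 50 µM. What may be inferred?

Your medians correspond to gains of about 6% at 10 µM and 17% at 50 µM. One day is within the resolution of scoring if you check worms only at transfers, but three days across 270 worms per group is a meaningful shift, provided it appears in each replicate.

Because the compound is in the food, I would consider whether it inhibits OP50 and so causes dietary restriction. That would require a substantial fall in available food. Your bacteria have already reached stationary phase before meeting CITCO, the lawns are thick, and the worms move to fresh ones at least every three days. Even complete growth arrest should leave food in excess, so this explanation is unlikely.

A related possibility is that CITCO changes bacterial metabolism or reduces colonisation of ageing worms, which can extend life without any food shortage. Nothing here points to that, and it would bear on how the compound works without undoing the survival difference. Matching DMSO across groups takes care of the solvent.

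You can reasonably infer that CITCO modestly extends lifespan under these conditions, by about 17% at 50 µM, with a suggestion of dose dependence, and that it merits further study. The 10 µM result alone is weak evidence. These data do not yet establish slowed ageing or a nuclear receptor mechanism, despite CITCO's activity at human CAR. A wider dose range, measures of late-life movement and a repeat on killed bacteria would be sensible next steps.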